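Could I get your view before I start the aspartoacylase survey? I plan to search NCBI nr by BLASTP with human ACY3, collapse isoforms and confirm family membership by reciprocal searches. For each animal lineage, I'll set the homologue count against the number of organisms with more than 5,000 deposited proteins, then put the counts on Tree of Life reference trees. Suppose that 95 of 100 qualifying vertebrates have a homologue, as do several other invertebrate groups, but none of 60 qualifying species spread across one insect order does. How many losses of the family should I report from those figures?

Let's put the counts on the tree. With homologues in vertebrates and several invertebrate groups, we can reasonably place the family in their common ancestor. The 60 insects share ancestry too, so one event can explain all their absences.

Could the 5,000-protein cutoff mislead us? It does admit incomplete proteomes, but even if each had only a 50% chance of containing a gene that was really present, missing it in all 60 would be vanishingly unlikely. Moving the threshold should hardly affect that result. Incompleteness does matter for the five vertebrates, since a 5% miss rate is quite ordinary for assembly and annotation gaps.

Could the insect version have diverged beyond BLASTP's reach? It would have to escape detection throughout the order while remaining recognisable in other invertebrates. That is less likely than loss, and a profile search plus TBLASTN with an invertebrate query would check it cheaply.

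We should report one inferred loss, in the ancestor of the sampled insects, or earlier if neighbouring orders also lack the family. That is a parsimony minimum. We list the five vertebrates as not detected, counting further losses only if their genomic loci confirm them.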